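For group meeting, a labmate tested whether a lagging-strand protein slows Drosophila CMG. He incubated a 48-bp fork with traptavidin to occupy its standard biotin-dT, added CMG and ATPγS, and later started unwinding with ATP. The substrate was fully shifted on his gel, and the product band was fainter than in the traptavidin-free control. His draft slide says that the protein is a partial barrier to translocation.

Traptavidin was already on this short fork when CMG arrived. That alone can cut product by about half, seemingly through poorer loading, so the slide is premature. He should incubate bare fork with CMG and ATPγS, saturate it with traptavidin afterward, and then start with ATP and free biotin, keeping his original reactions as comparisons. If the band recovers, the deficit points to loading. Traptavidin was a sound choice, as streptavidin tends to leave this linkage in duplexes, but he should still confirm duplex retention in a helicase-free biotin challenge.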